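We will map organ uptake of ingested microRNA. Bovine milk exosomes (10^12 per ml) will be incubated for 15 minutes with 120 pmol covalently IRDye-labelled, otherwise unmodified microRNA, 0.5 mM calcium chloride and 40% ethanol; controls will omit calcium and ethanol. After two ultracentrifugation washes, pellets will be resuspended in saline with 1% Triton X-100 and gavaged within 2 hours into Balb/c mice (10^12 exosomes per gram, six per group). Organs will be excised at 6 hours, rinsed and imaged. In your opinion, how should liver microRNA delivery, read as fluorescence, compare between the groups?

I start with the labelled RNA in the loading tube. Calcium and ethanol could move some into exosomes, but could also precipitate it or stick it to their surfaces, and all those forms can pellet. In the control, most should leave with the supernatants. The treated preparation will therefore probably contain more dye, although that does not demonstrate encapsulation.

Then I resuspend both pellets in 1% Triton X-100. That is roughly seventy times its critical micelle concentration, and above the levels routinely used to lyse exosomes. To preserve delivery, a substantial fraction of vesicles would have to remain sealed for up to two hours in it. Some detergent-resistant material may persist, but I expect most membranes to be opened before gavage. The mice would receive exposed RNA, lipid and protein in detergent.

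In the gut, that unmodified RNA meets pancreatic and other nucleases, and little should be absorbed intact. The covalent linkage does not rescue the measurement, because cutting the RNA leaves fluorescent dye attached to nucleotides or short fragments. Much should stay in the gut and leave in faeces. Some may be absorbed, perhaps helped by detergent, then pass through the liver into bile or leave in urine. Rinsing removes surface contamination, but imaging cannot distinguish internal fragments from intact microRNA. With so little intact RNA expected, even slight fragment uptake could dominate.

I therefore expect little or no intact microRNA delivery to the liver in either group, with fluorescence probably near background in both. Any excess in the treated group would most likely reflect its larger dye dose. I would resuspend in detergent-free saline, reserving Triton for an aliquot in an RNase protection test. I would also include dose-matched free labelled RNA and free dye, and confirm full-length labelled RNA in liver extracts on a denaturing gel.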